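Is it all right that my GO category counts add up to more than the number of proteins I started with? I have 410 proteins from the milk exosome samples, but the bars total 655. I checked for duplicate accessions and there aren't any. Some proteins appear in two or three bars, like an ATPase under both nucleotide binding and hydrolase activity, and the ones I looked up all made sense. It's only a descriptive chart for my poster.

Yes, that's entirely normal. GO categories overlap, and a protein is counted in every category that applies to it. Your ATPase both binds a nucleotide and hydrolyses it, so it belongs in both bars. A total of 655 from 410 proteins is about 1.6 assignments per protein, which is unremarkable. You've already ruled out duplicate accessions and checked that the examples make sense, so there's nothing to correct.

Keep it as a bar chart, since a pie or a single stacked bar would suggest that the categories divide the proteins into separate groups. Horizontal bars sorted from largest to smallest work well on a poster because the long GO names stay readable. Label the axis "Number of proteins". If you prefer percentages, divide each count by 410, so that each bar shows the share of your proteins in that category. Those percentages will add up to about 160%, which is also fine.

One line in the caption will answer anyone who does the same sum: "GO categories of the 410 proteins identified in milk exosome samples. Proteins can belong to more than one category, so counts sum to more than 410." Add the tool or database you used and the date in small print.

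When you talk people through it, describe the tallest bars as the "most common" categories, since "enriched" implies a statistical comparison with a background set. A descriptive chart doesn't need that test, so yours can go on the poster with just the caption added.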